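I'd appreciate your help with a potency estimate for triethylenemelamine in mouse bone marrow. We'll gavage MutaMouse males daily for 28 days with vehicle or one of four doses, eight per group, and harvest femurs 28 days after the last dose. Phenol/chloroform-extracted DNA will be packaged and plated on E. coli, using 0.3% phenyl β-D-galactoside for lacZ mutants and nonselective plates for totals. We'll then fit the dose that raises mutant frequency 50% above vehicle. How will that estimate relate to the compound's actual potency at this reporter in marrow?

Your fitted dose should be a fair estimate of potency at lacZ in marrow. Triethylenemelamine is a direct alkylating agent that reaches this tissue, and four doses with eight mice each should support a fit if they span the response.

The thing that could undo this is marrow turnover during the 28-day wait, since most cells present at the last dose will be gone by harvest. However, turnover lowers mutant frequency only if mutants are at a disadvantage or the replacement cells come from much less mutated precursors. The lacZ transgene is selectively neutral, and the stem and progenitor cells that replenish the marrow were themselves exposed throughout four weeks of dosing. Their descendants inherit the mutations. The frequency may differ modestly from that at three days, but probably too little to move the fitted dose much beyond its ordinary uncertainty.

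The straightforward reading therefore holds. Report the dose giving a 50% increase, with its confidence interval, as representative of the compound's potency at this reporter under your regimen.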